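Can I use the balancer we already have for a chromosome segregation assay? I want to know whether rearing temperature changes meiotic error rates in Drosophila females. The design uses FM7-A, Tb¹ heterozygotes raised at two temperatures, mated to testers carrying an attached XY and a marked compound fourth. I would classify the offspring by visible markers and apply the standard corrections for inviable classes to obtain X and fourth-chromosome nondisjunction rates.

Use another balancer. Those corrections assume that the X and fourth are separate chromosomes and that you know which offspring survive. FM7-A is a translocation between the very chromosomes you are measuring. Its essential X tip and rDNA travel on an unmarked fourth, apart from Bar and Tubby. Sons receiving the marked piece without that fourth die, and corresponding daughters have only one X tip. Your class totals would mix segregation errors with unequal survival, and the rearrangement might alter segregation itself. A temperature comparison cannot be assumed to cancel these effects.

Build the mothers from an intact balancer, such as FM7c, and make a recessive fourth-chromosome marker homozygous. That second step matters for any line descended from FM7-A, because flies with normal X chromosomes can carry the small piece unnoticed. Fixing the marker in your present stock would kill its balancer males.

Before starting, cross females from the replacement balancer stock to marker homozygotes and backcross their balancer daughters. Proceed if about half the balancer sons show the marker. FM7-A remains fine for routine X balancing.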